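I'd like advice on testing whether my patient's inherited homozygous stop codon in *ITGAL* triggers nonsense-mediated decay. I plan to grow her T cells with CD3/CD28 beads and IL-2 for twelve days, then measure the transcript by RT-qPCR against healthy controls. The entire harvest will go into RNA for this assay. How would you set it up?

RNA from an expanded culture comes from whichever cells grew, and αL-deficient T cells grow normally with CD3/CD28. That becomes a concern when looking for natural revertants, which go undetected in expanded lines. Your question concerns the inherited allele, which the growing cells carry.

Split each culture between a few hours of cycloheximide and vehicle, and normalize *ITGAL* to stable reference transcripts. Include a known decay target as a positive control. A low transcript level that rises more with treatment than it does in healthy cells supports decay. Proceed with the bead expansion as planned.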